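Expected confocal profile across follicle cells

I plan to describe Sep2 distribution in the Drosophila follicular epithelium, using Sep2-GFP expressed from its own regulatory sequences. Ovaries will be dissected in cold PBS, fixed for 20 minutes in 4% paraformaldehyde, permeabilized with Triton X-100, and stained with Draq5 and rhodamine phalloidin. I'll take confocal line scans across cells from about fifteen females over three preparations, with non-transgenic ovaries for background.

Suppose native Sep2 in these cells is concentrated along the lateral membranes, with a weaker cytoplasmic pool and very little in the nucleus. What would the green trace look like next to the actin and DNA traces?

Let's follow Sep2-GFP from synthesis to the trace. Its own regulatory sequences should give roughly normal expression, after which it joins other septins in complexes that assemble at the cortex. Could the tag divert it? To erase the lateral pattern, it would have to leave most of the fusion unassembled or aggregated. Septins generally tolerate terminal GFP well enough to join native complexes, and even a partial loss of function need not alter their location. Some unincorporated fusion or cleaved GFP might raise the baseline, but is unlikely to flatten the peaks.

Next we dissect, fix and permeabilize. A brief spell in cold PBS can disturb microtubules, but should largely spare membrane-associated septins. Paraformaldehyde crosslinks the protein before Triton removes lipids, so the cortical pool stays put and GFP remains fluorescent. We may wash out a little soluble protein, which would sharpen the contrast without changing the order of the compartments.

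Finally, we collect the light. The cortices of two neighbouring cells lie closer together than the confocal can resolve, so each shared boundary gives one peak. Some cytoplasmic light may spill into the nuclear reading, but little will in a section through the middle of the nucleus. Identically stained non-transgenic ovaries give us the floor from autofluorescence and bleed-through.

So, scanning across the cells at nuclear height, we draw a green peak at each lateral boundary, lining up with the cortical phalloidin peak. Inside each cell, green falls to a low cytoplasmic shoulder above background, then dips close to background where Draq5 rises into its broad nuclear peak. It recovers through the cytoplasm on the far side and peaks again with actin at the next boundary. Green therefore tracks lateral actin in position, though not necessarily in height, and is lowest where DNA is highest.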